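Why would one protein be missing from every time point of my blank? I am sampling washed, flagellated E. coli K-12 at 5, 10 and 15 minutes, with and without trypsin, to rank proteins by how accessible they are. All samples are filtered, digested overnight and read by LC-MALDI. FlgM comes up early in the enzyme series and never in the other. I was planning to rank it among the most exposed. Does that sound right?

Leave it out of that ranking. FlgM is exported in soluble form, and your blank only accounts for secretion if trypsin leaves release and recovery unchanged. It may change either, so even thoroughly digested blanks can stay empty. Early appearance doesn't help, since quicker export or better passage of peptides through the filter could also produce it.

Separate known secreted and cytoplasmic proteins from anchored ones, then rank only the last group. Describe FlgM's recovery as protease-dependent. The mechanism is poorly established, but immunoblotting pellets and unfiltered supernatants could help you follow its release.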